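Anyone growing ammonia-oxidising archaea would expect more ammonium to give more cells. Yet growth can stall with fuel to spare, probably because pyruvate, which removes their peroxide, runs out. Likewise, gut bacteria incubated in diluted fecal liquid show almost no DNA labeling unless broth is added, probably because the liquid cannot sustain replication. Both look less capable than they are because of their medium.

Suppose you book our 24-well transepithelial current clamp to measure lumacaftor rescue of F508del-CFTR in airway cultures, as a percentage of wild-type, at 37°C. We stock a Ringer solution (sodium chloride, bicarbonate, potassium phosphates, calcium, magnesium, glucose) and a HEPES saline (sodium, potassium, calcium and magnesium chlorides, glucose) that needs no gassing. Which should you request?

The saline is a simplified recipe, and such recipes can supply fuel while dropping something else that performance depends on. Glucose corresponds to the ammonium, and the absent helper is phosphate, although here it probably aids channel opening rather than growth. In Ussing chambers, omitting it lowers lumacaftor-rescued current about 2.5- to 4-fold while sparing wild-type. We suspect that our instrument would likewise understate your percentage.

Request the Ringer, with 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ on both sides. Keep sodium in the apical solution, since phosphate's benefit requires it. On your first plate, include matched wells without phosphate, holding potassium, chloride and pH constant. If the effect carries over, CFTRinh-172-sensitive current should fall in corrected wells and hold steady in wild-type.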